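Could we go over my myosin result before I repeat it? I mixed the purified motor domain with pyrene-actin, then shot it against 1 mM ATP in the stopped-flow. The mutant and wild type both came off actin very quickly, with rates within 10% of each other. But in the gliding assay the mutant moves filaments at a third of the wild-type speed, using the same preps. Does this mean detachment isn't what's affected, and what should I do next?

No, detachment could still be affected, and my best bet is slower ADP release. Your experiment starts with nucleotide-free actomyosin, so it measures ATP binding and the dissociation that follows. A cycling head must release ADP first, and that usually limits gliding speed.

Rather than repeating it unchanged, I would do the following:

1. Measure ADP release. Preincubate about 0.5 µM pyrene-actomyosin with 100 µM MgADP, then shoot against 2 to 5 mM MgATP, checking that the rate plateaus with increasing ATP. A roughly threefold slower mutant would explain your result. Match the gliding buffer and temperature, or cool both proteins if the rates are too fast to resolve.

2. If ADP release matches, check for dead heads, which drag on filaments and often cause jerky movement. Spin the myosin with F-actin and MgATP, then use the supernatant for gliding, blocking with unlabeled actin.

3. Measure actin-activated ATPase and gliding at several motor densities. Low ATPase with speed that recovers at high density suggests slow attachment or phosphate release, leaving too few heads engaged.

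If all of those match wild type, suspect a shorter working stroke or altered load sensitivity, which an optical trap can distinguish.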